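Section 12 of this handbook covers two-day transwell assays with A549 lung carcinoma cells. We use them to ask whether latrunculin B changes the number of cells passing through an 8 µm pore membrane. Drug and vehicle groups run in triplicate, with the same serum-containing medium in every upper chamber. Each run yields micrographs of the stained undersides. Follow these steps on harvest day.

1. Keep the plate after removing the inserts. Cells can cross and then drop, and weakened anchoring can increase this loss while membranes look unchanged.
2. Count the underside, the well floor, and viable cells in the lower medium, because all three hold cells that came through.
3. Multiply each field mean by surface area divided by field area, because a 24-well floor is about six times the size of a 6.5 mm membrane.
4. Record underside and lower-well totals separately, then add them to estimate crossing. Check growth and viability, since both also shift the sum.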